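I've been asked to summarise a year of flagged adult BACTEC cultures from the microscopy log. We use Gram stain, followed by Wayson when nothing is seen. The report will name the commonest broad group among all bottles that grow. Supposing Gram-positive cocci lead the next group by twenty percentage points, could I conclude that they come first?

Two looks at similar smears can share omissions, rather as successive eye scans show the same false gap because all detect just one polarization. That distorts the leftovers: isolates missed by both stains are roughly half yeasts, mostly Candida albicans, because miss rates differ by group.

To mislead me, though, those leftovers would have to be my subject, or numerous enough to alter the ranking. My denominator is every bottle that grows, and in this system staining detects about 99% or more. Even if all the misses belonged to the runner-up, they couldn't close twenty points. I'll tally the log as usual and, given that lead, report Gram-positive cocci as commonest.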